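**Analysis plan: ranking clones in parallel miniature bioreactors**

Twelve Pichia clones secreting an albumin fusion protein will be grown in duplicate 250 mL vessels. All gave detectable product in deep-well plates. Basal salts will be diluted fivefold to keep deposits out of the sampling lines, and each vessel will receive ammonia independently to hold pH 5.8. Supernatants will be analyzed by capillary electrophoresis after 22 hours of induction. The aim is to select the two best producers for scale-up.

**Medium.** Every vessel will receive 5 g/L ammonium chloride in the shared batch medium, before pH adjustment. The diluted phosphoric acid otherwise draws in only about 70 mM ammonium, equal to the nitrogen in 12 g/L of dry cells, and pH control does not ensure its replacement. Under those conditions, proteolysis can suddenly eliminate the product. An excellent clone could then rank last, and supplementing after a bad reading would recover nothing.

**Measurements.** Ammonium will be assayed and supernatant frozen every three hours from the start of glycerol feeding. Vessels approaching depletion will be topped up promptly, with each addition recorded. Electrophoresis will use reducing conditions to expose cleavage concealed by disulfides.

**Ranking.** Clones will be ordered by their highest concentration of full-length protein. A peak that grows and then disappears will be classified as degradation. If this occurs with plentiful ammonium, the clone will be retested at lower biomass with a shorter induction.

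**Limits.** The dose has not been established by controlled comparison. These time courses will show whether it is adequate for our clones.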